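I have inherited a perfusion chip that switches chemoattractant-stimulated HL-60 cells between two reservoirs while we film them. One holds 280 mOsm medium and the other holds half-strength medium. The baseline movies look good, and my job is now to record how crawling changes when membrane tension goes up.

First I must find a dilution that actually raises tension. These cells can buffer 140 mOsm, retaining polarity and tether force, whereas 70 mOsm should raise force and abolish polarity. I will perfuse several strengths across that range with chemoattractant fixed. In matching open dishes, I will pull tethers from the same cells before and five minutes after switching, then adopt the mildest reliable dose. Other groups' findings vary, and brief rises remain possible, so I need to check my own medium and any earlier time points I film.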